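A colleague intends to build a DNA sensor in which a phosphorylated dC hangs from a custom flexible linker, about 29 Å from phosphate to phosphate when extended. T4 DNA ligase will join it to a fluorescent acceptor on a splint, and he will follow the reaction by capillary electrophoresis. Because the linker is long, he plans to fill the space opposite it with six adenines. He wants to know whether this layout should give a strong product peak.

He should compare spacers before committing to six adenines. With dC on hexaethylene glycol, they give roughly 10 to 40 times less product than six thymidines, likely because they remain stacked and keep the junction out of reach. His linker differs, so this is a reason to check.

He should test two- and six-base spacers of thymidine and adenine in duplicate at 2, 6 and 20 hours, with mismatched splints as controls. Suitable starting conditions are 3.3 µM substrate, 1.25 equivalents each of splint and acceptor, 4 µM ligase and at most 33 µM ATP at 20°C.

Two thymidines should stay if they lead with good yield and reject mismatches. Otherwise, he should screen one to eight thymidines alongside two adenines, beginning with a span near 0.79 times the linker's length, or about 23 Å. For n stacked bases, with m = n + 1, the estimated span is d = √[(3.3m)² + (20 sin(17.3° × m))²] Å, which points to three bases first. He should build the sensor with the spacer that best combines yield and mismatch rejection.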